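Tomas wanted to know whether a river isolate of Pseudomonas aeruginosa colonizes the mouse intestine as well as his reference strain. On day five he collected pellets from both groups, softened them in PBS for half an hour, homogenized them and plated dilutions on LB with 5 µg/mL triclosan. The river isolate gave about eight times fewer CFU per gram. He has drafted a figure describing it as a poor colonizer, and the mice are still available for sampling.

The conclusion is premature. PBS exposure can keep viable P. aeruginosa from forming colonies on LB-triclosan, and one strain may suffer badly while another escapes. That alone could produce this gap. Plating density also seems to matter, so Tomas cannot rescue the counts with a multiplier.

He should collect fresh pellets and plate both groups on Vogel–Bonner minimal agar without triclosan. Evidence in feces is limited, so he should also verify that each strain, after the same PBS soak, counts equally on this agar and plain LB. A gap that persists would support his interpretation.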